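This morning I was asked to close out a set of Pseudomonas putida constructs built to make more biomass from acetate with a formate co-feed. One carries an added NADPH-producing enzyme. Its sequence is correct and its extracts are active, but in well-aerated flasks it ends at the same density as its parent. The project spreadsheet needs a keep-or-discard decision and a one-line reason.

Entering "discard, NADPH not limiting" would confuse no net gain with no benefit. Formate can hinder respiration, and the enzyme might be raising reactive oxygen species (ROS) enough to consume its own advantage. That picture comes from a single yeast lineage, with conflicting findings elsewhere, so I need to check it in this bacterium.

I will run both strains with and without butylated hydroxytoluene at 10 mg/L, lowering it if the parent is inhibited. I need three independent clones each, equal acetone throughout, carbon-free controls and repeated transfers.

My deciding number is the engineered-to-parent biomass ratio under protection divided by the same ratio without protection. I will write "keep" if its confidence interval, calculated on logs and converted back, lies above one and the protected construct also outgrows the protected parent. I would then confirm with menadione priming. If both strains improve alike, I have merely relieved general stress.

I will read ROS with dichlorofluorescin diacetate too. If it stays high despite treatment, my entry is "unresolved." If it never rose, or falls without extra growth, I will look at flux, ATP and assimilation.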